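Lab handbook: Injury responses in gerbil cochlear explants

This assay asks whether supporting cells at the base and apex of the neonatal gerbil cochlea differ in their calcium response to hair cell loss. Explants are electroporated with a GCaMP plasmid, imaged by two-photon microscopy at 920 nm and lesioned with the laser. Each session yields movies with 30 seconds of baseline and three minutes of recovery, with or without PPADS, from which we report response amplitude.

1. Lesion mock-electroporated explants from several littermates, for each turn, keeping age, depth, power, gain and lesion size identical. This step matters most. Mouse cochlear epithelium can brighten intermittently without indicator, for about a minute, and PPADS reduces that brightening. Duration and drug block therefore cannot certify calcium. The evidence is limited even in mice, and these explants will show whether gerbils do the same.

2. Stain for GFP and outline expressing cells on standard-deviation projections. Keep hazy patches separate, because indicator-independent light tends to be dim and indistinct.

3. Subtract a quiet region, average the baseline to get F₀, and calculate ΔF = F − F₀ and ΔF/F₀. Include ΔF when comparing against mocks, since their low F₀ inflates ratios.

4. Score rises that pass baseline by three standard deviations and then decline. Inspect single cells, because staggered transients can average into a slow hump.

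5. Compare base with apex only for cell-shaped responses clearly above their own mocks. Otherwise, a regional difference in optics could pass for a difference in calcium.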